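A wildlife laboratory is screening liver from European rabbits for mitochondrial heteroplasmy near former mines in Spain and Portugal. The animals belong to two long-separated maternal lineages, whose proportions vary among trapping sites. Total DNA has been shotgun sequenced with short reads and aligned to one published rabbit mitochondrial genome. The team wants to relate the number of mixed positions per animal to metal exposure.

Total DNA yields reads from mitochondria and from old mitochondrial fragments embedded in chromosomes. Suppose a position has T true reads, of which a fraction r survives alignment, plus C aligned nuclear reads bearing another base. That base appears at frequency f = C/(rT + C).

It reaches a 15% threshold when rT falls to about 5.7 times C. Where a rabbit differs sharply from the reference, r may drop enough to create a call. Extra depth multiplies T and C alike, and tighter mapping filters cannot raise r. Because r is local, low average divergence offers no assurance. This explanation is plausible but untested.

Expect, then, higher counts in the lineage farther from the reference, which could mimic an exposure effect. The remedy is to match the reference to the rabbit. Assign lineages from a coding-region tree, take a sound, complete sequence near each root, and map everyone to both separately with the same settings. Bias shows as each lineage scoring worse on the other's sequence. Use only own-lineage counts for outlier removal and exposure analysis, remembering that some false calls may remain.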